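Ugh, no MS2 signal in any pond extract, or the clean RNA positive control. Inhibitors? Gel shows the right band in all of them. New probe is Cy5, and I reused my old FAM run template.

Your FAM template almost certainly wasn't reading Cy5. The correct bands show that amplification worked, and inhibitors wouldn't explain the blank clean control.

1. Open the run, assign Cy5 to MS2 and reanalyze. Some instruments record every channel, so your data may still be there.
2. If only FAM was collected, rerun the positive control and a no-template control with Cy5 acquisition at the extension step. Check that the cycler supports and is calibrated for Cy5, and turn off ROX normalization if your mix lacks it.
3. If that is still flat, check that the probe went in, at about 200 nM, and matches your amplicon, then try a fresh aliquot.

Once the control works, rerun the extracts and save a separate Cy5 template.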